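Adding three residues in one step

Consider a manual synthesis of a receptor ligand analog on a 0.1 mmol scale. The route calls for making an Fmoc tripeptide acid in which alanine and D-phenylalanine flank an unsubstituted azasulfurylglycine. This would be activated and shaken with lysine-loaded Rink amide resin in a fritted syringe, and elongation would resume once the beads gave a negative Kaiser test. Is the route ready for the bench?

The route needs one change. This acid can transfer mainly its N-terminal residue, omitting the other two while still turning the Kaiser test negative. The evidence is slim but concerns this very combination.

Build the fragment as a tert-butyl ester with N-terminal Alloc, and mask its sulfonyl-bound hydrazide nitrogen using Fmoc-OSu and sodium carbonate. Release the acid with TFA, then activate it with diisopropylcarbodiimide and HOBt. All three residues now couple, and the nitrogen can later be unmasked and alkylated. Adopt this route, and resume elongation only after checking a cleaved sample by LC-MS.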